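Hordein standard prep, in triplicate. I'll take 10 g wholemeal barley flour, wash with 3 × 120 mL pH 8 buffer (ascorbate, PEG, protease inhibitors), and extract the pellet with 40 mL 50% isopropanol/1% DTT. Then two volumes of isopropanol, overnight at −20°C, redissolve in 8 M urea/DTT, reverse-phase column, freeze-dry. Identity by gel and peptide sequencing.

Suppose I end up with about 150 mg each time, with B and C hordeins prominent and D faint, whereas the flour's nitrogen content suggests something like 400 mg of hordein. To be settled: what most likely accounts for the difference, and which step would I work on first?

You are missing roughly 250 mg, so the explanation has to involve the bulk B and C hordeins. D normally makes up only a few percent of the total, so a faint band is unsurprising and its loss could not close the gap. The nitrogen-based figure is approximate, but is unlikely to be nearly threefold too high.

The 360 mL of washes might look like a place to lose protein. To account for the shortfall, however, they would need to carry about 0.7 mg/mL of hordein throughout. Intact hordeins are poorly soluble in pH 8 buffer, ascorbate does not effectively break their disulfide-linked polymers, and you have inhibited proteolysis. A little C or gamma hordein may escape, but the washes should mainly remove albumins and globulins.

The extraction is a stronger candidate. You use a single pass at only 4 mL per gram, with no heating specified. The washed pellet probably holds roughly 10–15 mL of buffer, diluting your isopropanol to around 35–40%, and it will then retain about a quarter of the extract. That alone could cost up to about 100 mg, before counting polymeric hordein that never dissolves. Precipitation at about 80% isopropanol and the column will each take a further share, potentially a substantial one if the column is overloaded, though your figures cannot separate those losses.

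The likeliest explanation is therefore incomplete extraction and extract trapped in the pellet, compounded by ordinary purification losses. I would work on extraction first: allow for the retained water to reach a true 50% isopropanol, extract two or three times at about 60°C with fresh DTT, and pool. Run an SDS/DTT extract of the spent pellet alongside matched fractions of the washes, precipitation supernatant and column load. I expect substantial hordein in the pellet and little in the washes, which I would leave as they are.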